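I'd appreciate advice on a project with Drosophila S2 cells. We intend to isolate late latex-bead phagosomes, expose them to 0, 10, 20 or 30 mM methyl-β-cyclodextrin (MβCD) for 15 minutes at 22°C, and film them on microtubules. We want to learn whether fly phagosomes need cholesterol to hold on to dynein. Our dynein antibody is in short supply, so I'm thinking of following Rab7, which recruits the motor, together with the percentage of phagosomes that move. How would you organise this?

A quick reading of less Rab7 and less movement would be that dynein has detached, and that could be wrong. Mouse macrophage late phagosomes lose about half their Rab7 to MβCD yet keep their dynein, which spreads out from its clusters. Extraction also reduces transport, though that may be known only for *Dictyostelium*. Results are mixed across laboratories and can't be assumed for flies, so spend your antibody on a direct check, even if that means fewer doses.

1. Split each of several independent preparations into mock and treated portions. Wash them, count the beads, and blot equal numbers for dynein and Rab7. Compare each protein with its own mock value. This step matters most. Don't divide dynein by Rab7, since a halved denominator would look like doubled motor.

2. Image both proteins on individual phagosomes, recording total intensity and how patchy the dynein is. Trust the measurement when imaging and blots agree on which proteins decrease.

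3. Use the same material for motility, scoring the motile fraction and, if you have an optical trap, stall duration.

4. Treat dynein-coated beads in parallel. Normal speed and motile fraction show that MβCD spares basic motor movement, although these beads say nothing about membrane adaptors.

5. To separate dispersal from cholesterol and Rab7 loss, give another aliquot 4.2 μM purified *Leishmania donovani* lipophosphoglycan for 15 minutes at 22°C. This reagent evens out dynein and reduces transport while preserving cholesterol, Rab7 and dynein staining. Confirm that pattern on your fly material. It would show that transport can fall without Rab7 loss, though altered adaptors or membrane mechanics might be responsible instead of dispersal.

If dynein drops with Rab7, keep motor loss as a possible cause of poorer transport. If dynein holds steady, report it per phagosome and direct the project toward its arrangement and activity.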